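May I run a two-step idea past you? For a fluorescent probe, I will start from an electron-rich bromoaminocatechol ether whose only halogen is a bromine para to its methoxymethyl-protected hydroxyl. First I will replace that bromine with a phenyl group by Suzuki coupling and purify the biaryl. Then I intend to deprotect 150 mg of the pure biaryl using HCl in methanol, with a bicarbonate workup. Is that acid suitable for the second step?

The customary HCl in methanol has a drawback with your starting bromide, where it replaces some bromine with hydrogen and some with chlorine. Deprotecting at that stage would call for HBr made from acetyl bromide in methanol.

You are coupling first, however, so the purified biaryl will have no halogen left to lose when it meets the acid. Dissolve it in methanol, add HCl and stir until the methoxymethyl ether is consumed. Neutralize with bicarbonate, extract and characterize the phenol as usual. Go ahead with all 150 mg.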